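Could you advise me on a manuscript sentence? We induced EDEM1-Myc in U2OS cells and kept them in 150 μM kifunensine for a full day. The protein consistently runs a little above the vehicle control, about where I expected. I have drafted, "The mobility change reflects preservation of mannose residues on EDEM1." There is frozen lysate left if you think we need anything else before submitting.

Thaw both lysates, denature them, and digest half of each with PNGase F. Run all four samples together, digests adjacent, and verify complete digestion. Keep your sentence only if the gap closes. Under conditions like yours, EDEM1 stripped of N-glycans can still lag behind its control, although evidence for this is limited. Its signal sequence comes off slowly, and keeping it would add a few kilodaltons, just like mannose, so landing where you expected settles nothing. If the lag remains, write that mannose only partly explains it at most, and offer delayed cleavage as a hypothesis.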